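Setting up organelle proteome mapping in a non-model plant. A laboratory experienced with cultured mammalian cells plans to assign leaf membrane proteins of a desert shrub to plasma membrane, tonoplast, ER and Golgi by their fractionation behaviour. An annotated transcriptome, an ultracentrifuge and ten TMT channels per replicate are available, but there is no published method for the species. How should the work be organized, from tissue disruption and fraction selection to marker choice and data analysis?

I would use LOPIT, assigning proteins by how closely their density gradient profiles match those of known residents. Optimize separation by western blot before spending any TMT reagent.

1. Blend young, destarched leaves briefly in cold 250 mM sucrose, 50 mM HEPES pH 7.5, 5 mM EDTA, DTT and protease inhibitors. Add 1% PVPP and ascorbate against phenolics, and check the homogenate pH.
2. Filter, clear at 10,000 g and collect membranes on a dense iodixanol cushion, since pelleting promotes aggregation.
3. Separate on iodixanol, adapting published Arabidopsis LOPIT conditions, and collect about 20 fractions. If resolution is poor, try 15 to 45% sucrose overnight at 100,000 g.
4. Blot for plasma membrane H+-ATPase, V-PPase, BiP and a Golgi resident, and measure chlorophyll. Cover the whole gradient, since tonoplast, usually the lightest membrane, may run deeper if your shrub is a succulent halophyte. Choose ten fractions or pools that best distinguish the compartments.
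5. Carbonate wash, digest and label 50 µg of each, with three biological replicates. Search against the translated transcriptome, collapsing redundant isoforms.
6. Curate 15 to 30 markers per compartment from experimentally localized Arabidopsis orthologues. Include plastids, mitochondria and peroxisomes so their proteins aren't misassigned.
7. Classify in pRoloc using a cross-validated SVM or TAGM, leaving uncertain proteins unassigned.

ER and Golgi are likely to overlap most, so prioritize those assignments for checking with fluorescent fusions in Nicotiana benthamiana.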